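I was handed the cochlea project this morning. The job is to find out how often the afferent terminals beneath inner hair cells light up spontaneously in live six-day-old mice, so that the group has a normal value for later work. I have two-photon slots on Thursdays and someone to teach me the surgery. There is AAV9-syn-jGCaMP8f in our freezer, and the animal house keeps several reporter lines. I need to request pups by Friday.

The usual shortcut is to inject the newest sensor at P1, but that could cost me about nine in ten otherwise detectable events. Expression seems to stay too weak for small transients in these tiny terminals to rise above noise. Since I need a baseline, I will request Snap25-GCaMP6s pups, because having enough indicator matters more than having the latest one. The cause is not firmly established, and even these mice may hide some events, so I will check whether my dimmer, noisier terminals also have lower rates.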